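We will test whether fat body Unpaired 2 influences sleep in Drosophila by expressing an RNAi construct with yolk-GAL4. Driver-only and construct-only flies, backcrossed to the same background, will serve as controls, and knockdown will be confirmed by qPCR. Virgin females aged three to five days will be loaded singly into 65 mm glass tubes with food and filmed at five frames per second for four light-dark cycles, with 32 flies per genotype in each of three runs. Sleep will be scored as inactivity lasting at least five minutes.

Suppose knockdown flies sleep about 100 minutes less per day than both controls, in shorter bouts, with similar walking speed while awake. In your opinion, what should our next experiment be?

The five-minute rule was established in healthy, fed adult flies in small tubes, and it relies on prolonged stillness coinciding with reduced responsiveness. Young virgin females fit that setting, and yolk-GAL4 is active in their adult fat body. Similar waking speed argues against sickness or general hyperactivity, while video avoids missing movement away from an infrared beam.

One property could differ, because Upd2 signals the fed state. Knockdown flies might behave as though hungry and spend longer feeding. However, stationary feeding mistaken for sleep would inflate their score and so understate the deficit. Feeding that interrupts sleep would be real wakefulness, and therefore a possible mechanism. Position relative to the food in the existing videos offers a first check.

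The remaining risk is an off-target effect of the hairpin. Neither parental control excludes this, and qPCR shows only that upd2 fell. It is the less likely explanation, since loss of a satiety signal plausibly suppresses sleep, but one relevant off-target gene could account for the whole phenotype.

The result is best read as real sleep loss and fragmentation. The next experiment should repeat the assay with a second, non-overlapping upd2 hairpin under yolk-GAL4, measuring food intake alongside. The phenotype will probably recur. If so, knocking down the receptor Domeless in GABAergic neurons, which relay Upd2 signals to insulin-producing cells, would test the route to the brain.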